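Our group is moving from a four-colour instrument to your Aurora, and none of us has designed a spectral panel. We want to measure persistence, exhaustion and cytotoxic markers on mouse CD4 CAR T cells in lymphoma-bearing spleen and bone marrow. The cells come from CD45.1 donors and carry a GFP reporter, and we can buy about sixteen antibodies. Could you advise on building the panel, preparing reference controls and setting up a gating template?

I'd start with this panel, assuming five lasers, and check it in Cytek Cloud against the instrument's configuration before ordering.

1. For identity, use CD45.1 BUV395, CD45.2 BUV737, CD3 Alexa Fluor 700, CD4 BUV496, CD8 BUV805, CD19 BV750 and CD11b BV570. Add Zombie NIR for viability, and avoid FITC because it overlaps GFP.
2. For differentiation and exhaustion, use CD44 BV785, CD62L BV605, PD-1 BV421, TIM-3 BV711, LAG-3 BV650, TCF1 PE and TOX APC. Granzyme B PE-CF594 and Eomes PE-Cy7 cover cytotoxic potential.
3. Titrate on relevant tissue with Fc block and Brilliant Stain Buffer. Transcription factor buffers can wash out GFP, so pilot a 15-minute prefix in 2% formaldehyde, checking that nuclear staining survives.
4. Prepare single-stain references at least as bright as your samples, with identical antibody lots and fixation. Beads suit scarce markers, but use unstained CAR T cells for GFP and partly heat-killed cells for viability. Include unstained, GFP-free tumour-bearing spleen and marrow for autofluorescence extraction.
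5. Gate on time, scatter, singlets, live cells, CD19-negative CD11b-low/negative cells, CD45.1+ CD45.2-negative donors, CD3+ CD8-negative cells and GFP. Count and profile that whole population, then split by CD4. Transferred CD4 T cells can lack CD4 in tumours, so requiring it could miss cytotoxic donors. This may not apply to CAR T cells, so check the fraction in your product and each tissue. Set exhaustion gates with fluorescence-minus-one controls and donor gates with a no-transfer mouse.

Add counting beads and report cells per spleen or femur, since lymphoma burden distorts percentages. Rehearse everything on spare tissue first.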